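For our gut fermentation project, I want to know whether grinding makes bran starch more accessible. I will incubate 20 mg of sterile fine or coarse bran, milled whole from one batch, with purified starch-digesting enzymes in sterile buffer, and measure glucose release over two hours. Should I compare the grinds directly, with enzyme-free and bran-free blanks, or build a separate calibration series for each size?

Best answer. Changing a solid's size changes more than its food value, and blanks can let a general physical effect pass for a specific one. That matters in live gut cultures, where inert particles can modestly increase short-chain fatty acids, finer ones more, perhaps by giving microbes somewhere to attach. Labs get mixed results, so people running those cultures should check with beads in medium containing fermentable sugar.

Your tubes contain no living community to respond, though. You have a standard enzyme digest, in which glucose comes from the starch that the enzymes reach. Compare the grinds directly. Use equal enzyme doses, subtract your blanks, and sample early, before the curves level off. Faster release from the fine grind supports better access.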